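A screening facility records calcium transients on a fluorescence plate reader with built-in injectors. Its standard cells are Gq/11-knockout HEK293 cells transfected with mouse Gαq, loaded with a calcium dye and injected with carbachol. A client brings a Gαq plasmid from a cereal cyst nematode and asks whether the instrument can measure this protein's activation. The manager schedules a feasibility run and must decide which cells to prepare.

**1. Which transfection must the run include?**

It must include nematode Gαq together with both the chaperone RIC-8A and the M3 receptor. A starting mix for a 10 cm dish is 3, 2 and 0.6 µg respectively, plus 2.4 µg empty vector. The standard preparation can support mouse Gαq while leaving a nematode protein undetectable.

**2. Why not try the chaperone first, then the receptor instead?**

Each could fail separately although the combination works. Calcium release lies downstream of Gαq activation, so a different detector does not remove an obstacle at the G protein. Poor folding combined with weak receptor coupling is a plausible but unproven explanation.

**3. How should the facility check that this applies?**

The joint need is established only for one protein by IP1, and results across laboratories are inconsistent. Prepare cells with neither addition, each addition and both, each with and without Gαq. Titrate carbachol and subtract the buffer-injection response. Accept conditions whose signals grow with dose and exceed their Gαq-free counterparts in three separate transfections.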